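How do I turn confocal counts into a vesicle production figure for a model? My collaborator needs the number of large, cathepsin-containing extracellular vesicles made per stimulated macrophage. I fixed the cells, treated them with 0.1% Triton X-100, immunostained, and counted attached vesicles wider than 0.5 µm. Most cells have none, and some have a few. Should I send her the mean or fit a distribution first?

Hold off on both, because your preparation probably removed much of what she wants to model. Fixation leaves these vesicles delicate. A mixture of only 0.004% Triton and 0.01% SDS can dislodge them while the cells remain, and you used 25 times that much Triton. No fit can tell a stripped cell from one that made nothing.

Fix new cultures in 4% paraformaldehyde in PBS for 45 minutes at 37 °C, rinse gently, and count vesicles by transmitted light. Permeabilize for 8 minutes at room temperature in PBS containing 0.0006% Triton and 0.0015% SDS. Wash carefully once, then block and stain without detergent. Count from z-stacks, rejecting bodies with DAPI-stained nuclear fragments.

Also repeat the transmitted-light count, and divide the new per-cell value by the earlier one. Retention may be only about half, but measure yours, since that figure is loosely established.

Send her the stained count as a lower bound, together with retention and the fraction of cells bearing vesicles. Tell her that anything released before fixation is missing too.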